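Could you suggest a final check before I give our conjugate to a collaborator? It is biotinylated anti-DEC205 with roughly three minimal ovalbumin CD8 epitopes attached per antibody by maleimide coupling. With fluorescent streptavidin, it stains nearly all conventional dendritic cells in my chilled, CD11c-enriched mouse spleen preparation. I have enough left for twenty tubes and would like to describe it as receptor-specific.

Test the epitope first, because it can bind dendritic cells in the cold, including those lacking DEC205. Prepare an equally loaded isotype conjugate. Fifteen minutes before adding either reagent at a subsaturating dose, give cells buffer, unlabelled anti-DEC205 (100 µg/ml), free unbiotinylated epitope (15 µM) or both competitors. Read CD8α+ and CD8α− cells separately. Staining that survives receptor blockade but yields to free epitope implicates your cargo. In that case, lengthen the peptide or, preferably, fuse full-length ovalbumin genetically, then retest. Evidence for this effect is limited, so let those tubes decide.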